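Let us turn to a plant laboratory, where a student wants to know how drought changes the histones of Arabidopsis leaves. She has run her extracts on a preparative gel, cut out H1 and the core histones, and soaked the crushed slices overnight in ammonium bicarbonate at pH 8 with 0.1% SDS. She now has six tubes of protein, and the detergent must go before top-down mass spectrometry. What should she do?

Notice that her buffer is basic. Base probably encourages acetone to condense into products that react with protein, so the customary acetone precipitation can give her false proteoforms spaced 98 Da apart. H1 may also vanish from her spectra. Neither ice nor hurrying reliably saves her.

She should precipitate with trichloroacetic acid, at about 25% final concentration, which keeps H1 and yields a pellet she can dissolve again. Cold acetone comes afterward, just to rinse that acidic pellet. The evidence is slim, so she should rehearse on a histone standard, comparing spectra before and after.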